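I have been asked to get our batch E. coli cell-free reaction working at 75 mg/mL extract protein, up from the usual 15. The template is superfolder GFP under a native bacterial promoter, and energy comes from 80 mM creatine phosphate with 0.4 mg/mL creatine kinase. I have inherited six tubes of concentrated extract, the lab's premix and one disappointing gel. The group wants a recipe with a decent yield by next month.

Most people would keep the premix and sweep magnesium, but that is unlikely to rescue extract this dense. The nucleoside triphosphate (NTP) optimum rises with extract concentration, and staying at the standard dose could cost me most of my yield.

So I need a premix without NTPs and a separate stock, where 1× means 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP. After assaying extract protein, excluding RNA, I will cross 1×, 2× and 3× with 15 and 75 mg/mL, starting near 14 mM added magnesium. My first bet is 2×. If yield is still climbing at 3×, I will continue toward 6×. I cannot optimize in dilute extract to save material, because high NTPs inhibit it.

Then I will retune magnesium, counting extract carryover and about 3.3 mM of magnesium-binding nucleotide per 1×. Dense extract autofluoresces, so I will quantify fluorescent bands from unboiled samples on SDS-PAGE against purified GFP.

I should promise only recovery toward our normal yield. These doses rest on limited evidence, so I will repeat the grid on separate days.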